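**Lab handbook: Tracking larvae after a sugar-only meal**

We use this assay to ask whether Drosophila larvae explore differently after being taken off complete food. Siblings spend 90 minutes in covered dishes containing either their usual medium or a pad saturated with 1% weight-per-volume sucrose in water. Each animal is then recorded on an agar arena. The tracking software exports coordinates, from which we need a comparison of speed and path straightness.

Use the ordinary two-group analysis. Sugar treatments cause thirst when they are concentrated enough to pull water from larvae, as 20% sucrose does, and movement then needs a separate test with water. Our pads contain 10 g/L, which divided by 342 g/mol gives about 0.03 M. This is far more dilute than larval body fluids and will not dehydrate the animals.

1. Analyze an equal interval after each transfer, because handling and time in the arena affect crawling.
2. Apply the same track exclusion rules to both groups, so that selection does not create a difference.
3. Divide path length by duration for speed, and start-to-end distance by path length for straightness. Both are needed because a larva can accelerate without turning less.
4. Compare dish averages across independent batches, since dishmates share their conditions.
5. Report differences with confidence intervals as responses to removal from complete food. That wording is appropriate because the pad supplies ample water but lacks protein and several other nutrients.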